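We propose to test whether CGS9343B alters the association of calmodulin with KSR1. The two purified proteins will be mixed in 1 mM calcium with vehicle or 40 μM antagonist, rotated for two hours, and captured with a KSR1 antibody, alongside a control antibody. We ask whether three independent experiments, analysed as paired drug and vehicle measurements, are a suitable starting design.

Reviewer's comment: A two-group inhibitor comparison made me check for a hidden change in the control. When a stimulus dismantles a complex, a drug that prevents this can seem to strengthen binding. In overexpressing fibroblasts, EGF releases calmodulin from KSR1, and this antagonist blocks the release without affecting resting binding, leaving more complex than vehicle does.

That requires a stimulus and the cellular machinery that responds to it. A tube of two purified proteins has neither, so there is no triggered release to block.

The paired design is suitable. Divide calmodulin by captured KSR1, compare drug with vehicle within each experiment, and report the result as the drug's effect on binding in vitro.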